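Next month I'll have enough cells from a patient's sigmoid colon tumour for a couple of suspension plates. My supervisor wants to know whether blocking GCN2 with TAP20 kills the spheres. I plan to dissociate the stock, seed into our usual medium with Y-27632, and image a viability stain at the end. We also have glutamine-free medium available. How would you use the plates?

Spend the first on growing spheres with and without Y-27632, leaving nutrients alone. TAP20 needs no added starvation to kill the centres of patient colon spheres, but that death vanishes in spheres grown with Y-27632. Labs don't all get the same result, so see what this patient's cells do.

Put 3,000 cells in each well of a 96-well ultra-low-attachment plate and allow three days for spheres to form. Split each medium group between vehicle and 5 µM TAP20, stain 72 hours later, and judge the centres against their own vehicle. Check that vehicle spheres survive, grow and compact. If the cells need Y-27632 after dissociation, try washing it out before dosing, though this may not restore killing.

Should neither group respond, check TP53, verify in monolayers that the drug prevents starvation-induced ATF4, and run LoVo spheroids without Y-27632. Glutamine withdrawal can't settle the matter, because GCN2 inhibition may kill or protect starved cells.

Report killing in either medium alongside the other result. If supplemented spheres are unaffected and the others fail on vehicle, tell your supervisor that sensitivity is undetermined.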